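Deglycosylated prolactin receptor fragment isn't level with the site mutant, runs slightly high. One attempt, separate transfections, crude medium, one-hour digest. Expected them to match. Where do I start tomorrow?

Start with the digest, since incomplete removal is likeliest after one hour in crude medium. Check that you used PNGase F, because secreted proteins usually resist Endo H. Even where Endo H cuts, it leaves one GlcNAc, which may keep a small protein slightly high.

1. Denature both samples in 0.5% SDS and 40 mM DTT for 10 minutes at 95°C. Cool, then add reaction buffer and NP-40 to 1%, because SDS otherwise inhibits PNGase F.
2. Digest wild type at 37°C for one hour as before, and overnight with extra enzyme and protease inhibitors. Digest the mutant too, and include mock digests and fetuin as a positive control.
3. Run them side by side with matched medium volumes, plus a lane mixing digested wild type with mock-treated mutant, boiled before mixing.

If the stronger digest closes the gap, keep those conditions. If separate lanes differ but the mixture gives one sharp band, blame salt or serum albumin, and desalt or collect in serum-free medium. If the mutant shifts, it still has an occupied site.

A persistent doublet may simply reflect sequence, since PNGase F converts glycosylated Asn to Asp, which can migrate differently from Gln or Ala. It could also reflect differing O-glycosylation, which you can test with sialidase plus O-glycosidase. If the remaining gap matters, purify both proteins and measure their intact masses.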